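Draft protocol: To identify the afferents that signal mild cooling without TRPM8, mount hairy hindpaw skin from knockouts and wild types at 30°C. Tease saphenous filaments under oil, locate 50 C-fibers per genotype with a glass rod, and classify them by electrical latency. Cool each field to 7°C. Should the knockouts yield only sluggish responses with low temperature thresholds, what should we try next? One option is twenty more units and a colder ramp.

Comments: Both the protocol and its fallback look for a specialized minority by drawing a few dozen fibers from the general pool. A type that is rare enough will often be missing from such a draw. Enlarging it slightly helps little, and a stronger test does nothing for individuals that were never selected.

Sluggish responses would therefore not establish that sensitive fibers are gone. Knockouts retain sparse, briskly adapting units that activate near 32°C. Mechanical searching can miss even those with ordinary touch thresholds, probably because they are so thinly scattered, and your 30°C bath may obscure them further. Add a search that uses cold itself, in both genotypes:

1. Hold the bath at 33–35°C for both searches, with increased flow.
2. Split filaments until each has C-fiber activity and one to five mechanical fields, and set the gain to catch small spikes.
3. Sweep a 1 cm³ ice cube slowly above the corium, never touching it. Listen for prompt firing that stops soon after removal.
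4. Ring the spot, verify a single unit, rewarm, and cool to about 7°C over 60 seconds. Then test mechanical sensitivity.
5. Log every filament, allowing at least 100 in the knockout.
6. Report ice-positive filaments as a fraction of those tested, and use only rod-found units for the percentage of responders.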